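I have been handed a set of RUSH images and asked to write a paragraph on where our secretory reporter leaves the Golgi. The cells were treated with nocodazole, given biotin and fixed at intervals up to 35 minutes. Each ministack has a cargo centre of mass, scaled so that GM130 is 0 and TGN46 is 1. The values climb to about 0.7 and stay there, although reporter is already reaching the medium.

What could produce 0.7? A centre of mass is Σfᵢxᵢ, each cargo fraction multiplied by its position and summed. With 30% at the cis face and 70% in the trans-Golgi network (TGN), I would get exactly this value. Cargo keeps arriving from the ER after biotin, so that mixture is plausible, and measuring more stacks would preserve the bias.

I need a chase of at least 60 minutes in cycloheximide, ending when the ER is empty but the Golgi is still measurable. I will add galactosyltransferase as a trans marker and see whether cargo passes it.

I also need immunogold electron microscopy at 35 minutes, scoring each cisterna and the TGN in more than 15 stacks. Separate cis and TGN peaks would expose the average. Finally, I will blot a soluble version carrying a furin site. Mostly intact protein in cells and only cleaved protein in medium would support TGN passage.

The evidence is mainly from HeLa, and labs' results are mixed, so these checks must agree in our cells. Today's paragraph will say cis-to-trans progression, with TGN passage likely but untested.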